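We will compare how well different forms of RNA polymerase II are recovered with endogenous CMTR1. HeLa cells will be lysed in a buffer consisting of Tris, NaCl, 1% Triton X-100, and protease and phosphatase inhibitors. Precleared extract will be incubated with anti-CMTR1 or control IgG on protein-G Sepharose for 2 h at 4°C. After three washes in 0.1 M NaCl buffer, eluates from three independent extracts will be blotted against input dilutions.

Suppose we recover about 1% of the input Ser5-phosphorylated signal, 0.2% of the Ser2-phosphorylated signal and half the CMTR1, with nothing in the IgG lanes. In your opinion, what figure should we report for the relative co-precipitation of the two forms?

Your two phospho-specific antibodies will differ in affinity, but each eluate is read against input dilutions probed with the same antibody. That difference therefore cancels, provided the bands fall within the dilution series. Recovering half the CMTR1 also affects both forms alike, because they come from the same precipitation.

One thing I would consider is whether intact RNA tethers CMTR1 to the polymerase, since you include no nuclease. To produce this preference by itself, RNA would have to carry much of the signal and favour the Ser5 form strongly. CMTR1 does act on nascent caps, but it also has a WW domain that binds the Ser5-phosphorylated tail of the polymerase, which is a more direct explanation. Longer transcripts on Ser2-phosphorylated polymerase should, if anything, offer more opportunity for incidental tethering. An RNase-treated sample would help you argue for a protein contact, but either route counts as co-precipitation, so your figure does not depend on it.

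The other consideration is that Triton lysis leaves much of the engaged polymerase in the chromatin pellet, possibly to different degrees for the two forms. That would matter if you were describing all the polymerase in the cell. Your denominator is the extract that actually went onto the beads, so unequal extraction is already allowed for, and it only limits the claim to the soluble pool.

I would report about fivefold greater fractional recovery of Ser5-phosphorylated than Ser2-phosphorylated polymerase II, giving the underlying values of 1% and 0.2% of input and the spread of the ratio across your three extracts. Correcting for CMTR1 recovery would give roughly 2% and 0.4%, leaving the ratio unchanged. Describe it as relative co-precipitation of the two signals from soluble extract, since it is not an affinity ratio and one polymerase can carry both marks.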